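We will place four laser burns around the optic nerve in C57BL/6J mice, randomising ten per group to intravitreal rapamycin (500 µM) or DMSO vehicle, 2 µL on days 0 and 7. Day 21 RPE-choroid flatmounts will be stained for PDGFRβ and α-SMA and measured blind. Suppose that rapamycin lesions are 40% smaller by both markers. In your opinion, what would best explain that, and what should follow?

A laser burn ruptures Bruch's membrane, drawing in macrophages and new choroidal vessels, followed by a scar rich in PDGFRβ-positive and α-SMA-positive cells. Rapamycin inhibits mTORC1, which supports growth and proliferation in several of these populations. In a vitreous of roughly 5 µL, your dose would give a nominal starting concentration of over 100 µM, so even with precipitation and clearance, exposure should be ample for a drug active at nanomolar levels.

That small volume also made me consider the vehicle. A 2 µL injection can raise pressure and reflux, and concentrated DMSO can injure the retina, either of which might shift lesion size. However, both groups receive the same solvent, volume and schedule. To create a 40% difference, the injections would have to affect one group systematically more, and randomisation with matched vehicle leaves little reason to expect that. Absolute areas might differ from those in uninjected eyes, but the comparison stands.

The best explanation is therefore that rapamycin inhibited mTORC1 and reduced the fibrovascular wound response, leaving fewer pericyte-like cells and myofibroblasts. Agreement between the markers favours a smaller lesion over the loss of one protein. Because dosing starts on the day of injury, reduced inflammation and angiogenesis could contribute alongside direct effects on scar-forming cells.

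Report the reduction with a confidence interval, using one mean per mouse. Next, stain for phospho-S6 a few days after dosing to confirm pathway inhibition and see which cells respond, and add CD31 and collagen I to compare vessel area with matrix deposition. The most informative new experiment is to start treatment at about day 7, once the vessels have formed. If collagen and α-SMA areas still fall, particularly relative to vascular area, that would support an effect on fibrosis beyond preventing the initial vessel growth.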